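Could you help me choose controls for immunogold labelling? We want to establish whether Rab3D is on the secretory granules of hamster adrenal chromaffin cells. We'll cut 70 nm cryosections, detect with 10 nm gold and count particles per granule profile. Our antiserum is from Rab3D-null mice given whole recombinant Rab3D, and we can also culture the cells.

Choose them around the fact that several nearly identical proteins could occupy the structure you're examining. In that case, position can't establish identity, however fine the resolution. An antibody's preference for one of them helps only if that one is present in reasonable quantity, since a large excess of a poorly recognized relative can outweigh it.

For you, the relatives are Rab3A, Rab3B and Rab3C, and Rab3A is a familiar chromaffin granule protein in other species. If hamster cells have little Rab3D, gold neatly ringing the granules might put it on an organelle where you have really detected Rab3A. Omitting the primary or using pre-immune serum would leave that error hidden.

Nor can you count on the mice having tolerated their other Rab3 proteins. Immunized knockouts can respond to paralogs that they express, although the evidence is limited to blots in another family.

Start by blotting hamster chromaffin cells beside a Rab3D-rich tissue such as pancreas. Probe for all four proteins, loading 25 µg of lysate and roughly 2–8 ng of each purified standard, adjusted to bracket the bands. If Rab3D is detectable, process control cultures and verified Rab3D and Rab3A knockdowns together for gold labelling. Counts that represent Rab3D should fall with its knockdown. If they fall with Rab3A instead, try adsorbing the serum on purified Rab3A and test it again.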